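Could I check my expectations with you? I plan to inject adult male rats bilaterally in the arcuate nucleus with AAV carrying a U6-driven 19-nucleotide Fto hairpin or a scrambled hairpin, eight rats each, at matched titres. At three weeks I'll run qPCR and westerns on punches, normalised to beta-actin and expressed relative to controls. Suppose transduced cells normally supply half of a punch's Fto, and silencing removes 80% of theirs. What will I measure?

The U6 promoter is what catches my eye, because very strong hairpin expression can crowd the microRNA machinery and injure neurons, changing which cells are in your punch. To distort the ratio, though, that would take substantial damage in one group more than the other. Your scrambled control carries the same promoter at the same titre, and a 19-nucleotide stem is at the gentler end, so I'd go with the arithmetic.

The untransduced cells still supply their 0.5. The transduced cells keep a fifth of theirs, which is 0.1. Beta-actin comes from the whole punch and should be essentially unchanged, so you'll measure Fto mRNA at about 0.60 of control, a 40% reduction. That is a shift of roughly 0.7 cycles in normalised Ct.

Would the protein have caught up? Three weeks should allow both for AAV expression to build and for existing FTO to turn over, so expect about 60% of control on the westerns too, with more scatter, even though the cells you reached have lost 80%.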